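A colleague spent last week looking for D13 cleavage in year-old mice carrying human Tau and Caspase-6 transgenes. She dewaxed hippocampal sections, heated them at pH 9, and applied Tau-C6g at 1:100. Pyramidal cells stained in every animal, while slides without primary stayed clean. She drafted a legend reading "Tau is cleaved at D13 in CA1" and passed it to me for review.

Most people would start with staining too, but under these conditions Tau-C6g also marks wild-type brain, where its epitope does not exist. Omitting the primary cannot expose that cross-reaction. Her legend should read "immunoreactivity that does not establish cleavage."

I recommend a denaturing blot of frozen hippocampus, with Caspase-6-treated recombinant human Tau as the reference. The claim needs a Tau-sized band that is absent from both wild-type lysate and untreated recombinant Tau. If none appears, the question stays open, as this antibody sometimes misses brain-derived Tau that has been cut.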